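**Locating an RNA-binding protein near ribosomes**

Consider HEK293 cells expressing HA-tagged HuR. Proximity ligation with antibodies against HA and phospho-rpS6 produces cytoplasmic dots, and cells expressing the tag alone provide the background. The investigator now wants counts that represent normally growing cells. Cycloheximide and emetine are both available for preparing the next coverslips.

Choose the pretreatment by dose, duration and eIF2α status. Arrested ribosomes can shed regulators, so irreversibility guarantees nothing. Emetine, or an hour of cycloheximide at 200 µg/ml, can diminish the signal while inducing eIF2α phosphorylation, a sign of blocked initiation.

Apply 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix immediately. Keep this condition only if background-subtracted counts roughly match vehicle and blots show no increase in phosphorylated relative to total eIF2α. Failing that, cut the exposure or drop the drug. Support for these settings is narrow, so verify them for HuR.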